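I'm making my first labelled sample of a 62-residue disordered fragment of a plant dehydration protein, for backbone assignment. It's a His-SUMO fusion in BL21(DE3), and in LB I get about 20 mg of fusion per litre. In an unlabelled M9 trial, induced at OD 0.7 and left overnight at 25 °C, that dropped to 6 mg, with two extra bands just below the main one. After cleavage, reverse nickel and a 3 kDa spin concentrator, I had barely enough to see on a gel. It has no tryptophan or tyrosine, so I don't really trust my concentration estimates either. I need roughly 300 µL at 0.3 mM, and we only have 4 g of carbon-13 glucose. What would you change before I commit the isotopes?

I'd replace the spin concentrator first, since a disordered 7 kDa chain can pass through or stick to a 3 kDa membrane. Your margin is also thin: you need about 0.6 mg, and 6 mg of fusion contains only about 2 mg of peptide.

Some loss may be illusory, because these peptides stain poorly and wash out of gels. Repeat the unlabelled prep and follow every fraction, including the filtrate and nickel eluate, by HPLC at 214 nm or Tricine gel. Quantify the pure peptide at 205 nm, free of imidazole and DTT.

Histidine-rich dehydrin fragments can bind nickel themselves. If yours does, wash it off with stepped imidazole, or separate the cleavage mixture by C18 HPLC. Otherwise, desalt on a C18 cartridge. Either way, concentrate by freeze-drying.

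The extra bands are probably proteolysis, which intact mass can confirm. Try three to four hours of induction at 37 °C and lyse cold with inhibitors. If clipping persists, test heating the lysate at 80 °C for ten minutes.

For yield, grow in LB to OD 0.7, wash, transfer into a quarter volume of M9 containing 4 g/L glucose and 1 g/L ammonium chloride, and induce after an hour. Once a 500 mL rehearsal gives about 1 mg of peptide, repeat with both isotopes, leaving 2 g of glucose in reserve.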